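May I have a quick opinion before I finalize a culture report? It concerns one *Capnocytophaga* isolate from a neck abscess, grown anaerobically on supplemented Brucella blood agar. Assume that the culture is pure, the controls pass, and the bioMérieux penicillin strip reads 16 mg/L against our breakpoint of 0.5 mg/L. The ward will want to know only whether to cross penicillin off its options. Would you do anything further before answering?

Penicillin strip errors in these organisms run in one direction: strips miss resistance, while the resistant calls they do make hold up by agar dilution. Across a mix of rare, fastidious anaerobes and *Capnocytophaga*, about half of the resistance found by agar dilution goes undetected by strips. That is why a susceptible reading deserves a retest, and why a survey based on strips alone probably understates the rate.

Your isolate reads 16 mg/L, which is already well into the resistant category, and the ward is asking only whether to exclude the drug. There is no missed resistance to look for. Agar dilution would take at least another two days and leave the answer unchanged.

Follow your normal reporting procedure. Record the minimum inhibitory concentration, the breakpoint and the fact that you used a gradient strip. There is no need to mark the result as provisional or to send the isolate away for penicillin confirmation. Report it as penicillin-resistant and tell the ward to rule penicillin out.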